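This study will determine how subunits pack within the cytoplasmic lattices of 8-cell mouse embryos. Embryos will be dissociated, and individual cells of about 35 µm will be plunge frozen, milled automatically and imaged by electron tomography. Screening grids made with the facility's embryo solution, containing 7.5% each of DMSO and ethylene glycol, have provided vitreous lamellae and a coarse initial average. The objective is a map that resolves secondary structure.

Before main collection, we will titrate cryoprotectant down to the vitrification threshold. Passing ice screening cannot exclude an excess, which reduces contrast and impairs particle alignment. Our working dose will be 2.33% of each agent, roughly a third of the intact-embryo amount and sufficient for these cells. We will bracket it with 3.5% and 1.75%, expecting incomplete vitrification at the latter. Only the lowest reliably vitreous condition will supply the final map. Because the improvement attributable to dose alone is uncertain, we will assess contrast between conditions at equal lamella thickness and defocus.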